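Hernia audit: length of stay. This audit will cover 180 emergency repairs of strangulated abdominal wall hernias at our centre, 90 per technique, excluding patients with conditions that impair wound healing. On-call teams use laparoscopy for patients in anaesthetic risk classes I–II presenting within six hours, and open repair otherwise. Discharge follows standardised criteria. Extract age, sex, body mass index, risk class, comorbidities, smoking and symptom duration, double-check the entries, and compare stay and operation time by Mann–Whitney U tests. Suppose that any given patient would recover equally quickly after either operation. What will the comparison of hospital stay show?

The Mann–Whitney U test asks whether values in one group tend to exceed those in the other. It cannot say why they do, so its meaning depends on how patients entered the groups. Here, laparoscopy is reserved for fitter patients who present early. Every patient in risk class III or above, and everyone presenting after six hours, receives open repair.

Both criteria bear directly on recovery. Longer strangulation makes bowel ischaemia, resection and postoperative ileus more likely, and these can add days in hospital. Higher risk class brings more cardiac, respiratory and renal problems and slower mobilisation. Excluding conditions that impair wound healing removes little of this imbalance. Standardised discharge criteria and double-checked entries ensure that stay is measured fairly, but sicker patients will still take longer to meet those criteria.

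The comparison will therefore very probably show a shorter stay after laparoscopy, even though technique has no effect on any patient's recovery. With 90 patients per group, the difference could easily be statistically significant. Operation time is also confounded, since resections will lengthen open cases, although the net direction is less predictable because the techniques themselves may take different times.

Regression or matching on the recorded variables cannot reliably repair this. Under the allocation rule there are no fit, early presenters in the open group and no high-risk or late presenters in the laparoscopic group, so adjustment would rest on extrapolation. Comparing class I–II patients just either side of six hours would be fairer, but there will probably be too few for a useful estimate.

Tabulate baseline characteristics, add bowel resection to the extracted fields, and report median stay and interquartile range as descriptions of two different patient populations. State the allocation rule alongside them. Estimating the effect of technique requires comparable patients treated both ways, ideally by randomisation.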